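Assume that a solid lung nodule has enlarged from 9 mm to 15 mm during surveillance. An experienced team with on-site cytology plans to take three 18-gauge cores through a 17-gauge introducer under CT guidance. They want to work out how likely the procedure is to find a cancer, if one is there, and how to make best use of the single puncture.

Submitting only cores loses about a tenth of cancers. A cell block, made by aspirating through the introducer afterward and fixing the material in 10% formalin, loses about three tenths. However, it catches half of those the cores lose. When either specimen counts as positive, the fraction missed is therefore 1/10 × 1/2 = 1/20.

Another core might do equally well. Report one separately and follow negatives to diagnosis. If ample follow-up shows equal recovery, cores suffice; otherwise, retain the block. For this nodule, make the block however good the cores look, and investigate further if both are negative.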